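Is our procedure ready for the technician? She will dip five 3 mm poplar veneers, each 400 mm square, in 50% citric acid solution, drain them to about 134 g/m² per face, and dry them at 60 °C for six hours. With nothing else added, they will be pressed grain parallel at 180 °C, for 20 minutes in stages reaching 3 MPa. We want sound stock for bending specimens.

People usually ask whether the acid will get hot enough to react, and 20 minutes at 180 °C is adequate for this stack. What stops me approving it is the assumption that complete coverage must be good. That holds for many glues, but it can't be taken for granted when a reagent makes the two surfaces themselves do the sticking.

Dipping puts treated wood against treated wood in every joint. Poplar bonded with citric acid alone delaminates severely that way, for reasons that remain unknown, so you stand to lose your bending stock.

Replace the bath with a sprayer, so that each joint has just one coated face. Have her weigh 21.4 g of solution onto the top of each of sheets one to four, shielding the undersides from overspray. Sheet five gets none. She should mark the coated faces before drying, stack them upward, and finish with the untreated sheet. The rest can run as written.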